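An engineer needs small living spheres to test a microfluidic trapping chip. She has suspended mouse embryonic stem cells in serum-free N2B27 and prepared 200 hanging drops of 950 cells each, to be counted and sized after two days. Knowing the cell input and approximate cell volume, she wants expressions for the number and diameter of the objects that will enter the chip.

Each drop's cells typically end up in several unequal aggregates, whereas serum-and-LIF drops or round-bottomed N2B27 wells would give one. Let k be the mean number per drop. Summing over drops gives a yield of 200 × k × the fraction recovered. Sharing the cells gives at most 950/k founders per aggregate on average. Because volume scales with diameter cubed, equal spheres would have k^(-1/3) times the diameter of a single aggregate. Real sizes scatter, and existing evidence is thin, so photograph about ten intact drops to measure k and the spread before choosing traps.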